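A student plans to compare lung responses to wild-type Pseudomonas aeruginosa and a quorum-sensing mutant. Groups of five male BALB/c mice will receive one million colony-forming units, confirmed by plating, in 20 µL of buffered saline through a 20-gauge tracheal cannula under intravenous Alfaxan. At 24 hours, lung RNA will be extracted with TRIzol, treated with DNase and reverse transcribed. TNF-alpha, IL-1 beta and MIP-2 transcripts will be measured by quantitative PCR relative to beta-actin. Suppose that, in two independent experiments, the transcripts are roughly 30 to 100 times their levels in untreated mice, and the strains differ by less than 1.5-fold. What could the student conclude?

Untreated mice lack the anaesthetic, cannulation and saline as well as the bacteria, so the procedure could contribute to the induction. However, a brief cannulation and 20 µL of clean saline usually cause mild, transient inflammation, roughly a few-fold at most by 24 hours. That cannot plausibly explain 30- to 100-fold increases or swamp a substantial strain difference.

Alfaxan contains a cyclodextrin carrier, and cyclodextrins can bind acyl-homoserine lactones, which could make the wild type resemble the mutant. To do so, it would have to persist in the airspaces. A single intravenous dose is diluted through extracellular fluid and largely excreted within hours, while bacteria keep making signal, so this is unlikely.

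Beta-actin can shift as neutrophils enter the lung, but a change of roughly twofold is small beside the induction and should be similar in both infected groups.

The student could conclude that both strains strongly induce these three transcripts, and that the disrupted quorum-sensing function is not required for that response at this dose and time. This fits stimulation by lipopolysaccharide and flagellin, which the mutant should retain. It does not establish equal bacterial clearance, cytokine protein levels or lung injury, or exclude differences at other doses and times.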